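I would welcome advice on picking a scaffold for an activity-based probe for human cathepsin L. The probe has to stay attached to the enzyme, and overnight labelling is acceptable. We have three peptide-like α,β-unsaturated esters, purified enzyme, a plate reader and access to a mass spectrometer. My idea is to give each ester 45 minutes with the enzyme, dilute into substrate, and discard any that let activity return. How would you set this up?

Recovery from these esters can keep falling for hours after inhibition looks complete. Some silence cathepsin L within 30 minutes, give back much of its activity on dilution at 1 hour, and give back a few percent at most at 12. Your 45-minute cut could discard a useful scaffold.

My bet is that they bind loosely at first and take hours to lock on permanently, though they could just be settling into a tighter grip that still lets go. A reversible aldehyde shows the same fall, so dilution won't settle that bet. Here is what I'd do.

1. Mix 100 nM enzyme with 500 nM of each ester, and preincubate for both 1 and 12 hours. This comparison matters most.
2. For each time, prepare a vehicle sample, a known reversible inhibitor and a known irreversible one.
3. Dilute 100-fold into fluorogenic substrate at about five times Km, at pH 5.5 and 25 °C. Upward curvature means activity is returning.
4. Divide each final steady rate by the vehicle rate from the same time. The enzyme alone loses over a third of its activity between your two readings, and a younger control would credit that loss to the ester.
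5. If recovery falls, or turns up where there had been none, take the 12-hour sample further. I'd try prolonged dialysis, with vehicle-treated enzyme dialysed alongside, then measure activity and look for the adduct.
6. My first try for the adduct would be native mass spectrometry with free inhibitor removed. It reports gas-phase stability, and even a reversible aldehyde can hang on at low collision energy, so look for survival at high energy.

Record each recovery with its time, and drop any ester that keeps giving substantial, steady recovery. Favour one that blocks recovery at both times, and accept a slower one only if the dialysed enzyme stays inactive and keeps its adduct.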